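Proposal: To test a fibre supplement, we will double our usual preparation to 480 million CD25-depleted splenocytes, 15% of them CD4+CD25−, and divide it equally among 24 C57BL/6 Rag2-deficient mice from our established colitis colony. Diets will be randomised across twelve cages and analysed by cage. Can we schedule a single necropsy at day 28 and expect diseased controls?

Review: Cage effects are the standard complaint about diet experiments, but you already make the cage your unit.

I looked harder at the scale-up. When interacting cells are supplied in greater numbers, their collective behaviour can switch although the recipe is constant. For this inoculum, 40 million cells in one mouse can prevent colitis: roughly 6 million conventional CD4 cells, aided by B cells and undepleted CD25−Foxp3+ cells, restore a regulatory population. Healthy controls would leave your supplement nothing to improve on any date.

That switch depends on the number within each animal, however, and your larger batch simply serves more animals. Each gets 480 ÷ 24 = 20 million splenocytes, including 3 million CD4+CD25− cells. This is the standard disease-producing dose, at which colitis should be well developed by four weeks. Keep the inoculum as proposed and schedule the necropsy for day 28.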